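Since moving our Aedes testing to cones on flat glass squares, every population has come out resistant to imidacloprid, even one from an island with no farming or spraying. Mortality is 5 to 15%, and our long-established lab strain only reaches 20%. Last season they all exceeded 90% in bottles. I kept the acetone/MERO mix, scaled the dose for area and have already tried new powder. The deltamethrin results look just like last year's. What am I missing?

Your lab strain failing too points to poor uptake, probably from copying the bottle recipe. Scaling by area roughly works for deltamethrin, but insecticides needing MERO can be tens of times weaker or worse on flat surfaces, even glass. The cause is unclear, and the gap may differ in Aedes.

1. Settle the MERO level first, as it can strongly affect potency. Start near 2000 ppm, provided MERO-only controls survive.
2. Test the lab strain with fivefold imidacloprid dilutions from 500 to about 0.006 mg/m², checking that mortality plateaus near 100% across batches. Spread evenly within a marked area and keep the drying time the same.
3. Mosquitoes may also be resting on the untreated cone. Confine them under a shallow Petri lid for the full hour.

Alongside, run the lab strain in bottles, under cones and under lids, using your old solution and last season's holding time. If lids restore mortality, it was contact. If only bottles work, it's the plate recipe, and if everything fails, replace the MERO. Use bottles for resistance calls until plates have their own diagnostic dose.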